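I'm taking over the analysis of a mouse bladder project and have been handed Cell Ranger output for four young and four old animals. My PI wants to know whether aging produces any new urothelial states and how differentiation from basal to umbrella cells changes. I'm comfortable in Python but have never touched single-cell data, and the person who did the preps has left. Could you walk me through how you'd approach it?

I'd use Scanpy, with the free Single-cell Best Practices book alongside. First recover each mouse's sex, prep date and chemistry from notebooks or the core, because age effects can't be separated from batch if the groups were processed separately. Then read the Cell Ranger web summaries for outliers.

Filter each sample, starting around 500 genes and 15% mitochondrial reads, and run Scrublet. Save the raw counts, normalize, log transform, select 2,000 variable genes, and run Leiden clustering on 30 principal components. Subset and recluster the urothelium, identifying basal cells by Krt5 and Trp63, intermediate cells by moderate uroplakins, and umbrella cells by Krt20 and high Upk2. Add Harmony only if needed, since it can erase age effects.

A credible new state has distinct markers and appears in at least three old mice. Be wary of clusters dominated by Fos, Jun and heat shock genes, which often reflect dissociation. Epithelial neighbors can also stay attached, giving far more doublets than loading predicts and mimicking transitional states. Real intermediate cells mix markers too, so check each mouse and remove a mixed cluster only if it has higher counts than both parent types, high Scrublet scores, no markers of its own (including Mki67), and a profile matching the parents' average better than either alone. Treat mice as your replicates, using PyDESeq2 on counts summed per mouse and cell type, and scCODA for proportions.

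For differentiation, run diffusion pseudotime from basal cells and compare gene trends per mouse. Count your umbrella cells first, because they are large, fragile and often lost. If they are scarce, limit conclusions to the basal to intermediate transition, and confirm any apparent loss or new state by staining sections.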